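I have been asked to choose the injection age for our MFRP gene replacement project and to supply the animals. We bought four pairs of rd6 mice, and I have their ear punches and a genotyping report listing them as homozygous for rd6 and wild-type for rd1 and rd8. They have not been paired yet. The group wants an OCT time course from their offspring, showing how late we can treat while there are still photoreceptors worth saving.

The injection age will come from the rate of thinning, so I need to know that the thinning is due to MFRP loss. The report leaves that open. Purchased rd6 stock can carry *Pde6b* rd10, which lies in exon 13. The rd1 assay examines exon 7 and would call those mice wild-type. Imaging the adults won't settle it, because carriers show no detachment.

If I pair two carriers, about a quarter of their pups will be rd10 homozygotes, with no detectable outer nuclear layer by six weeks. I would pick too early an injection age, and we might blame the vector for failing to correct a defect in another gene. So this is my order of work.

1. Before pairing, I will amplify *Pde6b* exon 13 from every punch and Sanger sequence c.1678C>T. On the coding strand, C alone means wild-type, overlapping C and T means carrier, and T alone means homozygote. This step matters most.
2. I will breed only rd6 homozygotes that are wild-type for rd1, rd8 and rd10. If I can't replace a carrier, I will cross it to a noncarrier and select clean rd6 homozygotes.
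3. I will archive the DNA and test all later imports.
4. I will scan the first litters at four and six weeks, expecting a thinner but visible outer nuclear layer. Detachment or severe thinning in a subset would suggest a second mutation. Later generations need watching too, since carriers may not meet at once.
5. If outliers stay unexplained, I will request roughly 30-fold whole genomes from affected and unaffected relatives, filter under recessive and dominant models, prioritize coding variants and confirm them in more mice.

Nobody knows how common rd10 is in such stock, and ours may be clean. One extra amplicon per founder will tell me before I build the time course.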